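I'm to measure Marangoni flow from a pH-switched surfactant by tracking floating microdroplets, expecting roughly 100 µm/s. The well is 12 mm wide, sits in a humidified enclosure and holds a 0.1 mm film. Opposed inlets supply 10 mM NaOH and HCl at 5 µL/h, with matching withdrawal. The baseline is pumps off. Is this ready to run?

Evaporation is the obvious worry, but the humid enclosure covers that.

My baseline does remove the delivery together with the chemistry, which can inflate an effect. A gene editor, similarly, can lower a reporter protein just by being targeted to its gene, without writing an edit.

For that to matter, my feeds must move liquid appreciably themselves. Molar feeds in a millimetre layer can, making paired vortices without surfactant, possibly through buoyancy. Mine are dilute and enter a very thin film. Buoyant speed scales with density contrast and depth cubed, putting it well below 1 µm/s. Pumping gives about 1 µm/s.

Neither approaches the expected signal. I'll run the plan as written and read flow of that size away from the base as Marangoni flow.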